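A perception researcher would naturally assume that if observers sort briefly flashed symbols better by meaning than by shape, meaning is processed more readily. Yet the masking pattern that follows each flash hides some symbols better than others. A rule that groups those symbols together scores higher, probably because seeing nothing becomes a clue.

The general difficulty is that a score can be earned by a route other than the intended one, favouring whichever group has more access to that route. Consider a biochemical case.

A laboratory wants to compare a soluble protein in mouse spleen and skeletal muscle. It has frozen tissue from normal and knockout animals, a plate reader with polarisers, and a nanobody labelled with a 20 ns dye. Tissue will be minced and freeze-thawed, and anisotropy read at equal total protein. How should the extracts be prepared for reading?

Binding raises anisotropy by slowing the probe, but dissolved DNA and RNA offer another route, perhaps through viscosity. As the symbols differ in visibility, these tissues differ in nucleic acid content, with spleen densely packed with nuclei. Spleen may therefore seem richer in target than it is. This is an extrapolation from cultured cells, and needs testing.

A hard spin leaves soluble nucleic acids behind even in a clear supernatant, so digest them before blaming tissue colour or scatter. Lyse in PBS with 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors. Try a Benzonase-type nuclease for 90 minutes at 37 °C, then spin at 20,000 × g for 20 minutes. Compare knockout extracts incubated with and without enzyme, where a fall would reveal nuclease-sensitive background. Confirm by immunoblot that the target survives in normal tissue, and derive each tissue's detection limit from its own digested blanks.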